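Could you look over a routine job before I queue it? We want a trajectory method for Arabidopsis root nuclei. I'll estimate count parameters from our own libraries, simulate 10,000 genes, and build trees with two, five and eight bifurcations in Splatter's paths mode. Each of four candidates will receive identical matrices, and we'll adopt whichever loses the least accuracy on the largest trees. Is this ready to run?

Most people would ask whether simulated counts are as sparse as those from plant nuclei, but fitting the parameters to your own libraries is the appropriate answer to that.

I'm more interested in the fact that you specify which parts connect, and leave their positions to chance. In such a construction, parts that are far apart on the diagram can land side by side in the data, and each addition makes that likelier. The hardest test then also has the least trustworthy marking scheme.

Your eight-bifurcation trees will decide the winner, and they are the most exposed. A method that links two touching branches will lose marks, so you could discard the one best suited to roots. Your fitted parameters may change how often this happens, so for your settings it is a suspicion to test.

The known weakness is that Splatter's paths mode doesn't steer new branches away from earlier ones. Short-circuits between non-adjacent segments accumulate with branching and penalize methods unequally. Before queuing, colour the embeddings by true branch and look for segments folding back. For a rough, unvalidated measure, find the share of nearest-neighbour links between branches with no common branchpoint, both in normalized expression and in each embedding. Overlap in all of them points to the simulation. Rank your candidates only at levels where it is rare, and see whether that ranking survives on equally checked trees from a second simulator, such as PROSSTT.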